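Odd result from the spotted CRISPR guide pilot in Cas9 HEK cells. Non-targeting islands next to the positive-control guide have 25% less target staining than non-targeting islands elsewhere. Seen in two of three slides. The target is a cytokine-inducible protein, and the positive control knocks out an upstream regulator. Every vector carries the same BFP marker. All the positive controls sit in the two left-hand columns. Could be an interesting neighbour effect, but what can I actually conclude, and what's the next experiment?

You can conclude that those islands stain less on two slides, but not yet that their neighbours cause it, because proximity to the positive control is confounded with being on the left. I'd consider these explanations, in order:

1. A gradient in stimulation, staining or illumination is likeliest. Compare non-targeting islands at similar positions with and without positive-control neighbours, if you have any, and check cell density. Reimage a slide rotated 180° to test the optics.
2. Positive-control virus or cells may have reached adjacent islands, which shared BFP cannot reveal. In your existing images, a subset of knockout-level cells suggests contamination, whereas a uniform shift suggests a gradient or signalling. Wider spacing and extra print-tip washes between guides should reduce it. If you rinse dried lentiviral arrays before seeding or just after attachment, that may itself carry virus or cells between islands, so compare an unrinsed slide, counting BFP-positive cells on vector-free islands.
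3. The knockout may reduce a secreted signal that sustains the target nearby. This is plausible, but needs the other two excluded.

Next, scatter positive controls across at least three independently prepared slides, with different layouts, varied spacing and some regions containing only non-targeting guides. Give the positive control a different fluorophore, or stain for the regulator, and treat slides as your replicates.

If the reduction follows the positive controls in uncontaminated cells and fades with distance, you have a neighbour effect. Then test the mechanism with conditioned medium or a neutralising antibody.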